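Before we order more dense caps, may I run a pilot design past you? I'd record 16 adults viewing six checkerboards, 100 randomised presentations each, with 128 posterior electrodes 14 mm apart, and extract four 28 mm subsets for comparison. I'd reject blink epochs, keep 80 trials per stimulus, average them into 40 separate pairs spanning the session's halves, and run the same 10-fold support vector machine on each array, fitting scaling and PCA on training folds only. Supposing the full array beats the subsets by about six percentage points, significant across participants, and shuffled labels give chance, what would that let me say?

The obvious reading is that sampling at 14 mm gives your classifier more usable information about the checkerboards than sampling the same region at 28 mm. The comparison is within participants, uses the same recordings, and covers four sparse layouts, so it doesn't hang on one unlucky choice of electrodes.

What gives me a moment's pause is the pair averaging, since it changes the noise level at which you compare the arrays. Averaging two trials cuts independent noise to roughly 70% of its original amplitude. Could that manufacture an advantage for the dense array? It would need to treat the arrays differently or leak information into the test folds. But your subsets come from the very same trials, and averaging works on each channel separately. A given electrode holds exactly the same values whether it sits in the full array or in a subset, so all that differs is whether the other electrodes are available.

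As for leakage, the pairs are separate, so no trial can land in both training and test data. Pairing across the session's halves helps balance slow drift, the stimulus order is randomised, and scaling and PCA only see training folds. Chance performance with shuffled labels fits with all that. Averaging can shift where both arrays sit between chance and ceiling, so the gap needn't be exactly six points for single trials, but it can't give the extra electrodes information they didn't record.

So the straightforward reading holds. You could say that, in these adults, the 128-electrode posterior array decoded six checkerboards from two-trial averages about six percentage points more accurately than 32-electrode subsets at twice the spacing, with chance at about 16.7%. That would be a real benefit of denser recording for this task, and a sound pilot result to support ordering the caps.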